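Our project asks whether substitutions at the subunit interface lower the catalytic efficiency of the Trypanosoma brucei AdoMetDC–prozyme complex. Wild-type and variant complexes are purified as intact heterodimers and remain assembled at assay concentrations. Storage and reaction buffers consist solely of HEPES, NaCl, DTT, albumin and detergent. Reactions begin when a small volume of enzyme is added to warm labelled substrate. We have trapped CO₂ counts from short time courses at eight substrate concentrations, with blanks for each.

We will analyse the initial rates as collected. A long preincubation matters when putrescine stimulation is being measured, because that response appears to develop slowly. These reactions contain no putrescine and use preassembled complexes, so starting with enzyme is appropriate.

We will subtract blanks, convert linear slopes to rates, and fit v = kcat[E][S]/(Km + [S]) for each complex, where [E] and [S] are the heterodimer and substrate concentrations. Each kcat/Km will be reported relative to wild type, with a confidence interval, and described as efficiency without putrescine.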